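Does washing a sample remove a drug from the measurement?

Pharmacologists test plant flavonols against red fluorescent parasites living inside macrophages, taking less light to mean fewer survivors. Some flavonols add a background that grows with dose and resists washing and blank subtraction, probably because retained compound fluoresces. An active compound then looks weak.

The general difficulty is that a treatment can supply the very signal used to judge it.

**Exercise**

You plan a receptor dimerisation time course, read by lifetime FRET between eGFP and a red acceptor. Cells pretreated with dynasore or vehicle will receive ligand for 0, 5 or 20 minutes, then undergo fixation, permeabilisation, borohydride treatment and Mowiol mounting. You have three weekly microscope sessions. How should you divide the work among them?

**Solution**

One replicate a week would assume that processing leaves only the reporter emitting. Dynasore stands where the flavonol did, and eGFP where the parasites did. The error takes a different form because we are timing photons: dynasore's emission is brief, so it shortens the mean decay and suggests dimers even before ligand arrives.

The drug fluoresces in both channels and can come through every listed step, taking apparent lifetime from roughly 2.0 to 0.7 ns. Treated donor-only wells reveal this without reliably correcting it, because the drug's share of the light depends on expression and quenching.

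As the evidence covers few conditions, spend the first session on cell-free, untransfected and donor-only samples, with drug or vehicle, at the intended delay after mounting. Look for signal between cells and shortened donor lifetimes. Include an alternative inhibitor. Use the remaining sessions for complete replicates with a compound that passes, reserving time to confirm that acceptor anisotropy and lifetime fall together.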